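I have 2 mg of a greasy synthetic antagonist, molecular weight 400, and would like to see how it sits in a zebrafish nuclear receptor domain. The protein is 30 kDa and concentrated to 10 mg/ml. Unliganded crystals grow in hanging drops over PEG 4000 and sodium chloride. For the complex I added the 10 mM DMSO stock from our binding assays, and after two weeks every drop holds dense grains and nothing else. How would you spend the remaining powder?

I would spend some on a different stock solvent. Your binding assay probably needs very little antagonist, whereas these drops ask nearly millimolar compound to stay dissolved in salty water. Diluted DMSO offers little help, and the resulting precipitate can stop crystals from growing. A surfactant may prevent this, probably by carrying the compound in micelles.

1. Make 1 ml of vehicle from 250 µl Cremophor EL, 245 µl ethanol, 400 µl PEG 400, 5 µl of 1 M Tris-HCl pH 8.0 and 100 µl water.
2. Dissolve the powder at 10 mM. Microliters per milligram equal 100,000 divided by molecular weight, so 1 mg takes 250 µl.
3. Combine 1 µl receptor with 1 µl reservoir, then add 0.2 µl stock. This gives about 0.9 mM antagonist, a sixfold nominal excess, although micelles may lower the free concentration.
4. Equilibrate over your existing reservoir at your usual temperature.
5. Set DMSO drops beside these. For each solvent, include one control lacking protein and another lacking antagonist. Grains without protein point to insoluble compound. Grains without antagonist suggest that the receptor tolerates the solvent or reservoir poorly.
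6. Collect data from any crystals and calculate an omit map, since they may contain empty receptor.

Try this before cutting the dose. Less antagonist might clear the drops, but it could also leave many pockets unoccupied. Choose between the solvents by what happens after mixing, because both stocks may look perfect in the tube.

The formulation has little evidence behind it, and nobody should assume that its proportions are optimal or that every ingredient is needed. Your paired drops will show whether it suits this receptor.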